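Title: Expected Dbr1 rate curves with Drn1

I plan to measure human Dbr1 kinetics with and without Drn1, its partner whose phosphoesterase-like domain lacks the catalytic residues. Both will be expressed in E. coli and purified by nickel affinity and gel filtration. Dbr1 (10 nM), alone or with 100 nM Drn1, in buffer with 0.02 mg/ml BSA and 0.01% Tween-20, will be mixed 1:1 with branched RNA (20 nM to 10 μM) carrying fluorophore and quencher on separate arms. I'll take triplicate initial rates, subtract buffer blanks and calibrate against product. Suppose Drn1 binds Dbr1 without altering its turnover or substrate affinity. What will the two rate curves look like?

After mixing, the reactions contain 5 nM Dbr1, either no Drn1 or 50 nM, and 10 nM to 5 μM RNA. Binding that changes neither turnover nor substrate affinity leaves the rate law unchanged. BSA and Tween also limit adsorption, so Drn1 should offer no advantage as a carrier protein.

Could the tenfold excess of Drn1 cleave the reporter itself? It lacks the catalytic residues, and E. coli has no Dbr1 of its own to co-purify. A stray ribonuclease could separate fluorophore from quencher, but it would have to survive both columns. As a rough illustration, a contaminant at 0.1% of Drn1 would need to work ten times faster than Dbr1 on this small branched substrate to add just 10% to the rate. There is no particular reason to expect that here.

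The two curves should therefore superimpose within replicate error. Both will rise almost linearly at low substrate and bend hyperbolically towards the same maximum, giving the same Km and kcat, with kcat equal to Vmax divided by 5 nM.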